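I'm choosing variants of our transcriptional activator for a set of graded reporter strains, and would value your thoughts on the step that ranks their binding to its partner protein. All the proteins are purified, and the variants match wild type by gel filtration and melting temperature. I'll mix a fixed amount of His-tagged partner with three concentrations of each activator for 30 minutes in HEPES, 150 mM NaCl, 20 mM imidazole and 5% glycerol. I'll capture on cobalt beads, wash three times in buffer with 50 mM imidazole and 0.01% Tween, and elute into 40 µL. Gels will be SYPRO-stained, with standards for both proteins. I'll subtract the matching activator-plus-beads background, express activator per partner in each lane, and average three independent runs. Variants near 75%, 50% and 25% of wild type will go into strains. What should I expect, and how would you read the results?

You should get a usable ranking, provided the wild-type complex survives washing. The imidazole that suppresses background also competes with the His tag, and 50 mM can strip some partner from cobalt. Dividing by what remains is safe only if that loss is unrelated to binding, so would the same amount of partner survive with no activator present? Theory cannot answer that for a given pair. It has been found experimentally that recovery of the tagged protein can climb with the dose of a good binder while staying flat with a defective one. The cause is unsettled, and there is too little evidence to say how common it is. Where it happens, wild type is divided by a larger number and weak variants look stronger than they are, in every replicate.

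I would include partner alone in all three runs and report its recovery beside that in the other lanes. Any consistent trend with dose or variant rules it out as a loading control. Keep input and loading constant, subtract your backgrounds, and compare picomoles of activator directly with wild type at a matched dose below saturation. Choose your 75%, 50% and 25% variants from those values, reading them as a semiquantitative ranking.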